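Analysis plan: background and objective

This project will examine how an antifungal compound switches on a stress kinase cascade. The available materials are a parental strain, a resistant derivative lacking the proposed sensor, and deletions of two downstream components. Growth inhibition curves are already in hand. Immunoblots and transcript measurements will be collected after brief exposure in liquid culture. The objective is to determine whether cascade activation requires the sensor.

Assess the sensor requirement at the lowest doses that clearly activate the parent, using a series scaled to growth inhibition. We will read the parental IC90 (90% inhibition) from the existing curves and expose parent and sensor mutant to vehicle and approximately 1, 10 and 100 times that value. One conventional high dose could understate the sensor's contribution, since excess compound may enter the cascade elsewhere even in a resistant strain.

The primary comparison will be the difference between strains in induction over vehicle at those lowest active doses, for both readouts. Values will also be shown against untreated parent to reveal altered baselines. A flat mutant will count as evidence of dependence provided it responds to an unrelated stimulus.

A mutant response confined to the top dose will be reported as a bypass and will not overturn the primary conclusion. The downstream deletions will be tested at that dose to locate its entry point.

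Conclusions will specify their dose range. No universal bypass threshold is established, so changes in medium, culture age or exposure time will trigger a new series.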